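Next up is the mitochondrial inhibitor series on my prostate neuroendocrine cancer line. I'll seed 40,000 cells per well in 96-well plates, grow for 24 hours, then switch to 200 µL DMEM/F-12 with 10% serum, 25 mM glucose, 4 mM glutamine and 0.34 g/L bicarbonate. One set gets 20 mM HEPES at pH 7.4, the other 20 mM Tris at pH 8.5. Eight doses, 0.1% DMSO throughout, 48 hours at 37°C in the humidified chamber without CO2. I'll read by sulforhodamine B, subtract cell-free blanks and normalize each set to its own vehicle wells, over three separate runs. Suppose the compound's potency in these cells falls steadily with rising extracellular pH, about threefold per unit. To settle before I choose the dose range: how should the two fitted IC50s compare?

The comparison depends on the pH gap the cells actually experience. The nominal gap of 1.1 units predicts an IC50 ratio of 3 raised to the power 1.1, or about 3.3. Losing half a unit of that gap would bring the ratio down to about 2.

Temperature takes a little away. If you adjust the media at room temperature, Tris will fall by roughly 0.3 units at 37°C and HEPES by roughly 0.15. That leaves a gap near 0.95 and a ratio near 2.8, too small a change to affect your dose range.

Acid production deserves more thought, because the wells are dense and mitochondrial inhibition promotes lactate release. However, both sets will acidify. At their stated pH values, the Tris medium holds roughly 17 mM of buffer base and the HEPES medium roughly 11 mM. An illustrative 5 mM acid load would bring them to about 7.9 and 7.0, before allowing for serum and bicarbonate, so most of the gap survives. Your bicarbonate is only 4 mM, which limits the upward drift from CO2 loss in the HEPES wells.

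Alkaline Tris medium may also slow growth. Normalizing each set to its own vehicle removes the difference in baseline protein, though not every effect of growth rate on IC50. It would take substantial arrest or cell loss to obscure a threefold shift, and your raw vehicle readings would show that.

Expect the IC50 in Tris at pH 8.5 to be about threefold higher than in HEPES at pH 7.4. One shared series of eight half-log doses, centred about 1.7 times above your expected pH 7.4 IC50, should cover both curves. Adjust the media at 37°C and record the final pH in spare wells so you can report the actual exposure.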